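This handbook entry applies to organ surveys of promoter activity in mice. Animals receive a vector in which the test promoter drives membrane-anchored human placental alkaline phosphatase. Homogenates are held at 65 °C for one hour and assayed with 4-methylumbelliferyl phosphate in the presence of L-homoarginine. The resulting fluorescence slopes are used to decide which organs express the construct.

Each slope arises from all the phosphatase still active in the well, whether the vector or the mouse encoded it. Heat and inhibitor suppress most host activity, but kidney can retain a great deal. Treat a high kidney value as probable background, and give steps 1 and 5 the most care.

1. Include several vehicle-treated mice and process all their organs alongside the treated samples. Neither buffer nor another organ can show how much activity a kidney has without vector.

2. Fix part of each organ before homogenizing the rest. Stain it whole and in sections, with vehicle tissue and a known positive, so that you have an independent readout and can recognize a failed stain.

3. Convert slopes to enzyme amounts with placental phosphatase standards and divide by protein. This puts samples on a common scale.

4. Calculate treated mean minus vehicle mean for each organ, with a confidence interval. The interval matters because high, variable background can hide weak expression.

5. Accept renal expression only when an excess over vehicle is supported by staining or reporter mRNA. If both groups are similarly high and staining is negative, exclude kidney from specificity comparisons and state the reason. Counting it would make a specific promoter look leaky.

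6. Record kidney as unresolved if these controls are missing. The reading alone neither proves nor rules out expression.

7. Measure vector genomes by qPCR in silent organs, especially liver. A promoter is untested wherever the vector failed to arrive.

8. Restrict conclusions to the capsid, route and dose used, since other delivery conditions may reveal expression elsewhere.

The kidney evidence comes from small numbers of male C57BL/6 mice, and the enzyme responsible was not identified. Measure the baseline again whenever strain, species or assay conditions change. Never use kidney background to dismiss a signal in an organ whose vehicle controls are low.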